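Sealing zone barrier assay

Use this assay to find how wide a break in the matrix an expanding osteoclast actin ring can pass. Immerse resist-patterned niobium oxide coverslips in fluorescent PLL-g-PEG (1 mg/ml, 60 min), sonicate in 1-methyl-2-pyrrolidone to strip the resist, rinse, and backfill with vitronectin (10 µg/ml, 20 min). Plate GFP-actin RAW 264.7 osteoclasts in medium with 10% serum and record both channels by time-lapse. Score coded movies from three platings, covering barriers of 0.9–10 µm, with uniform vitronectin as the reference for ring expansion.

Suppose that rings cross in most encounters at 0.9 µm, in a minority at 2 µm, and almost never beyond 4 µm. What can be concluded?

The first thing I'd weigh is whether rings could cross on adhesive defects in the PEG. A monolayer needs roughly 0.1–0.2 µg/cm², while a millimetre of your solution holds 100 µg/cm², so supply is ample and an hour should saturate the oxide. The electrostatically anchored layer generally survives brief solvent lift-off. Serum supplies far more protein than the backfill, but dense PEG resists both over hours of imaging.

To act as stepping stones, defects would need to support podosomes, roughly 0.5–1 µm across with their adhesion rings, in most narrow barriers. Such frequent patches should also give attachment within wide barriers and some crossings there. Near-complete arrest beyond 4 µm argues against that, and your PEG channel would reveal gross breaks.

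Could the vitronectin be too sparse instead? Diffusion delivers roughly 0.3 µg/cm² in 20 minutes, about a monolayer, and serum adds more. Expansion comparable to your uniform reference would confirm adequate coating.

You can conclude that ring expansion needs nearly continuous adhesive matrix. Rings usually bridge about one podosome's width, crossing falls to 50% somewhere between 0.9 and 2 µm, and gaps beyond 4 µm effectively stop them. These limits describe the ring on this surface, since the cell body may span wider gaps.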